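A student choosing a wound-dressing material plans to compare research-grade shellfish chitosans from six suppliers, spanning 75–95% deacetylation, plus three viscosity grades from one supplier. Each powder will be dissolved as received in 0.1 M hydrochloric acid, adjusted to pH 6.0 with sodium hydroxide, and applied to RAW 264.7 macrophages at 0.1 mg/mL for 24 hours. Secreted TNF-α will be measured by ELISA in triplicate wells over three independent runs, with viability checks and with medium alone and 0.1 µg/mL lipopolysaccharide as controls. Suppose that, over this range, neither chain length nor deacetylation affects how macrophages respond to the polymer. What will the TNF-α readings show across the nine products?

If chain length and deacetylation have no effect, nine pure chitosans should give similar readings. These powders, however, are research-grade natural products used as received. They can pick up bacterial endotoxin from shells, wash water and handling, and the positively charged polymer retains it well. Levels depend on supplier and lot, and dissolving in dilute acid without heating will not reliably destroy it.

RAW 264.7 cells are sensitive enough for this to matter. They release TNF-α at roughly tens to hundreds of picograms of lipopolysaccharide per mL, and one endotoxin unit (EU) is roughly 100 pg. At 0.1 mg/mL, a powder carrying 10 EU/mg delivers about 100 pg/mL, and one carrying 100 EU/mg delivers about 1 ng/mL. Such loads are plausible in material with no endotoxin specification, while cleaner lots may contribute almost nothing. Binding to chitosan can dampen the activity, but cannot be relied on to abolish it. Residual protein may add further variation.

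The planned controls would not reveal this. Medium and lipopolysaccharide show only that the cells respond, viability can remain normal, and repeat runs reproduce each powder's contamination. Even the three viscosity grades are separately processed lots. Partial precipitation at the pH of the medium could alter exposure somewhat, but is probably a smaller influence than endotoxin loads that can span orders of magnitude.

The readings will therefore most likely differ reproducibly among products, perhaps severalfold or more, with some near the medium control and others clearly raised. The ranking will mainly reflect contamination and could mimic a deacetylation or viscosity trend, although it cannot be predicted from the labels. Before choosing a material, the student should measure endotoxin in each lot with spike-recovery checks, since chitosan interferes with the assay, and compare certified low-endotoxin or purified samples, with a TLR4 inhibitor as a cross-check. Under the stated supposition, the differences should then largely disappear.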